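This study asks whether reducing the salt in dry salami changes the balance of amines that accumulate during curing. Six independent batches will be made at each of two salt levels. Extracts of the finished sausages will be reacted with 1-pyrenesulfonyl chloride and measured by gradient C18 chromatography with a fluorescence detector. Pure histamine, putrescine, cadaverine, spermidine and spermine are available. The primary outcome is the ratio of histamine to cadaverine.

Peak assignment will precede any comparison of recipes. Completely labelled histamine can appear at three distant retention times with the same doubly labelled mass, while each linear polyamine appears once. Assigning one peak per compound could both distort the numerator and inflate the denominator, since the latest histamine product elutes just behind cadaverine.

Because this behaviour is sparsely documented, each amine will first be chromatographed singly against a reagent blank. Peaks anywhere in the gradient will be assigned to histamine if they scale with its concentration and display excimer fluorescence. Where possible, an ion near m/z 640 will confirm double labelling.

Sample runs will be accepted only when resolution between cadaverine and the adjacent histamine product is at least 1.5. Histamine response will be defined as the sum of all its confirmed areas, in both calibration and sausage runs.

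Salami may suppress the two amines unequally, so spiked and pure calibration slopes will be compared for each recipe. A difference will trigger standard addition before extraction, with concentration equal to intercept divided by slope. Separate spikes will establish recovery. Log ratios will then be compared between recipes, with batch as the unit.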